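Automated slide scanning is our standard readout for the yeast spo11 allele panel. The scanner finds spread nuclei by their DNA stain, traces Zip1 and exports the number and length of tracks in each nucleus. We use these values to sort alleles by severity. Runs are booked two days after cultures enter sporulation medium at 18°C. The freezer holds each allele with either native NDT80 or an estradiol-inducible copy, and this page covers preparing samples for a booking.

1. Thaw the native NDT80 set. Without estradiol, the inducible strains wait in prophase much as deletion strains do. A long wait can give some severe alleles Zip1 tracks in most nuclei while leaving others nearly blank, so even perfect tracing may return a false order.
2. Establish each strain's peak of Red1-positive nuclei and synapsis with a preliminary series at 18°C. Prepare spreads at that hour and arrange the booking around it, because cells must not wait for the instrument.
3. Add a Red1 channel and gate on it. This restricts analysis to prophase, whereas the DNA stain admits every stage.
4. Acquire until at least 100 nuclei pass the gate. If the yield is low, enlarge the scan area, which leaves the biology untouched.
5. Export gated nuclei with at least two tracks divided by all gated nuclei. Single tracks can be Zip1 aggregates.
6. Scan the flanking time points to confirm that the ranking is stable.

The effect of a short block is not established. Before adopting one for scheduling, compare it with unblocked cultures for every allele.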